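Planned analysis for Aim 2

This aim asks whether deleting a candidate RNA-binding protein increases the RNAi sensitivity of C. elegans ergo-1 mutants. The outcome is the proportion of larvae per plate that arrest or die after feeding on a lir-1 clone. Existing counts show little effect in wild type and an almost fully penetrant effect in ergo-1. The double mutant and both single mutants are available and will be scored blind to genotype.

We will concentrate pilot doses between 50% and 100% RNAi culture, testing ergo-1 at 50%, 67%, 75%, 85% and 100% in density-matched vector bacteria. An almost complete phenotype can lie just above a sharp threshold and largely disappear after a 1.5-fold dilution, which logarithmic spacing would step over. Support for this range is slim, so we will extend it if penetrance stays high at 50%. The highest dose affecting about 5–20% of ergo-1 larvae will be used to compare the double with both singles on one plate batch. Our hypothesis predicts only an increase, so that low baseline is sufficient.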